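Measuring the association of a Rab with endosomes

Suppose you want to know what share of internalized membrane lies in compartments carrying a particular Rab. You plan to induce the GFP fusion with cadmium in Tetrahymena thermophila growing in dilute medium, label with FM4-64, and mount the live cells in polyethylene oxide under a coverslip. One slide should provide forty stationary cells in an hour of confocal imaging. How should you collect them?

Stillness alone is a poor guide. Cells mounted this way can develop apparent multivesicular phagosomes that accumulate FM4-64 and can pass for endosomes. Limited, qualitative evidence indicates that affected cells become more common with time and are particularly evident in polyethylene oxide. Inspect the dye channel, image early and record slide age. Compare the aging slide with fresh mounts of the same labeled culture. If the structures stay rare, sample normally. If they increase only on the old slide, first try replacing slides sooner. Failing that, select cells with few or none, without assuming that this improves accuracy.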